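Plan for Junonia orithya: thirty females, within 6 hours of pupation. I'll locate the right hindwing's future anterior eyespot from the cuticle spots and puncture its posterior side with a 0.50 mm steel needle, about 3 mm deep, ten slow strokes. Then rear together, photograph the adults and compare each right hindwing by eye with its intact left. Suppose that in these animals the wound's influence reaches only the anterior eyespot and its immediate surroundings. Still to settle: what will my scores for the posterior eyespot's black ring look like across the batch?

Each eyespot is patterned around its own organising centre in the early pupal wing, and nearby cells commit to scale colours according to the signals they receive. A puncture alters the rings where it disturbs those cells or signals. If its influence stays around the anterior eyespot, the posterior one develops just as its partner on the left wing does.

Could natural left-right differences pass for a distant effect? The two wings share a genotype and rearing history, so differences in ring thickness are usually slight, near the limit of scoring by eye. To mimic a wound effect, they would have to be visible and favour the same side in many of the thirty animals, whereas ordinary asymmetry falls either way. The left wing is a sound control.

I expect to score the posterior black ring as unchanged in all or nearly all adults with readable wings. An occasional ring may look slightly thicker or thinner on the right, with no consistent direction across the batch.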